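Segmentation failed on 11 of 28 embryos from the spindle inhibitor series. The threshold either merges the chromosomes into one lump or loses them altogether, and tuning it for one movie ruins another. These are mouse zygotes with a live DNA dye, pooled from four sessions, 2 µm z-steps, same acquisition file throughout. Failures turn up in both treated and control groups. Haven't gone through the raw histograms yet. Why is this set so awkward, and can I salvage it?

Most likely, brightness varies too much between embryos for one threshold, so bright chromosomes merge and dim ones vanish. Identical acquisition settings don't guarantee identical dye uptake, and failures in both groups argue against the inhibitor being the main cause. Much of the set is probably salvageable.

Start with the raw histograms around the chromosomes, comparing failures with successes by session and over time. Clustering by session suggests staining differences, a steady decline suggests bleaching or dye loss, and dimmer deep chromosomes suggest attenuation. A pile-up at the maximum value means saturation, which you can't undo. If the dye is SPY555-DNA, also check your notes or brightfield images for a mix of intact and zona-free zygotes. Removing the zona before staining can make them much brighter, so one exposure may not suit both.

Then crop around the chromosomes, exclude polar bodies, denoise lightly, subtract background and normalize each stack to its own intensity percentiles. Apply one automatic rule, such as Otsu, to all 28, with the correct voxel size. If that fails, train ilastik on bright and dim examples from every session.

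Bright, unsaturated chromosomes that still merge are probably unresolved, since 2 µm steps rarely separate them on a metaphase plate. Measure the whole chromatin mass, or score timing and laggards by eye, blinded. Report exclusions by group, because dropping all 11 could bias the result.

Next time, standardize staining time and zona handling, check for saturation on identically prepared zygotes before starting, and use steps of 1 µm or less around mitosis if you need individual chromosomes.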